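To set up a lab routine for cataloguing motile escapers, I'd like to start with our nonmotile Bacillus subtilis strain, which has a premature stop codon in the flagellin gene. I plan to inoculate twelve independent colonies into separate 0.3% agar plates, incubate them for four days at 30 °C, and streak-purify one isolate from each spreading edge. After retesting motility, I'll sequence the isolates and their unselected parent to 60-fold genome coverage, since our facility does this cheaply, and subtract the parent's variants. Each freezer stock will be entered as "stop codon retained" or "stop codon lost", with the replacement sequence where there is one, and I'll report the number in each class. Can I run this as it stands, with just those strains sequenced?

Let's see what has to hold for each stock to get the right label. The escapers should be independent, and separate colonies on separate plates, with one isolate from each, largely secure that. Bacillus can spread without swimming, and an edge can be mixed, but you purify and retest. Some plates may yield nothing in four days, which would only reduce your total.

An isolate could swim with the stop still present, through a suppressor tRNA, for example. Proving which mutation was responsible would take more work, but "stop codon retained" makes no claim about cause, so you need no extra strains. Sixty-fold coverage should also be ample to read one codon in a pure clone.

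That leaves the subtraction, which assumes that every change of interest appears as a new variant. If you map to a wild-type reference, the parent's stop is itself a variant. An isolate that retains it has that call subtracted and shows nothing at the site. An isolate that reverts exactly to wild type matches the reference, produces no call, and also shows nothing. So members of your two classes could look identical in the final list, with only changes to some other codon showing up. Finding a possible suppressor elsewhere wouldn't settle it either, since it could be a passenger mutation.

The information will still be in the reads, so the remedy costs only a few minutes. Run the selection and sequence just those isolates and their parent, but assign each label and replacement sequence by reading all three bases of that codon directly in the alignments, before any subtraction.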